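An effect that rises quickly and then subsides will be underestimated by anyone who starts measuring late.

Mice given a single heart-damaging dose may look healthy for days. Proteins from the injured heart can peak in their blood during this period and return to normal before illness appears, probably because leakage slows and clearance is rapid. Testing only sick animals then misses the injury.

The delay can also come from a sensible precaution. Researchers replace the medium on macrophages after a day to remove the agents that steer these immune cells into subtypes. An early release of inflammatory proteins goes down the drain too, and is barely repeated, so the subtypes' later secretions seem similar.

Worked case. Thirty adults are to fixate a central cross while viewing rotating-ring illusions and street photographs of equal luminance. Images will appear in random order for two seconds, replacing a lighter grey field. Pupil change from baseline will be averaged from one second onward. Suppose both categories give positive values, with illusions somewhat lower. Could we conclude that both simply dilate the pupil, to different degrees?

The conclusion describes an entire response, although its beginning goes unexamined, and recovery can erase what happened there. The first second is the counterpart of the mouse's symptom-free days. Like the first medium, it is removed to dispose of a nuisance, here the light reflex, and takes a signal with it. Categories can diverge by 350–500 ms, when pupils begin a temporary constriction to illusions. A positive late mean could therefore represent a dip and rebound, wrongly described as weak dilation.

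Unlike discarded medium, these data can be recovered if the recording was continuous. Make the onset-to-offset mean the primary score and show the full traces. Compare slopes over approximately 400–650 ms within participants, since a mean near zero can conceal constriction, and report whether omitting the first second changes the conclusion. Finally, pair each illusion with non-illusory rings of similar luminance, colour, contrast and spatial frequency, and call the dip perceptual only if such controls support it.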